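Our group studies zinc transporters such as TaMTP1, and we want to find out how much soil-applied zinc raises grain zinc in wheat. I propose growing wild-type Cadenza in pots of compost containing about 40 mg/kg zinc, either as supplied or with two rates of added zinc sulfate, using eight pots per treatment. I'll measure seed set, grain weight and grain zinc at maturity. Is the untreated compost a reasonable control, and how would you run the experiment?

Untreated compost is the right control here. It fails as a baseline for Cadenza lacking all three TaMTP1 homeologs, since even that much zinc sterilizes their flowers and leaves no grain to analyze. Such plants need a sand and perlite mix with very low-zinc feed. You are sowing wild-type Cadenza, which has working MTP1 and stays fertile in compost with or without added zinc, so you can use the standard design.

1. Mix one batch of compost thoroughly, and keep a sample to confirm its starting zinc content.
2. Fill twenty-four pots with equal amounts. Blend dissolved zinc sulfate evenly into the two supplemented sets, and give the controls the same volume of water. Express the rates as milligrams of zinc per kilogram of dry compost.
3. Sow from a single seed lot, and thin to the same number of plants in every pot.
4. Arrange eight blocks, each holding one pot of every treatment in random order. Give each pot its own saucer so that drainage cannot carry zinc between treatments.
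5. Water and fertilize all pots alike until the plants mature.
6. Harvest each pot separately, and record grains per ear and total dry grain weight. Avoid galvanized tools, which can contaminate the samples with zinc.
7. Dry, mill and acid-digest the grain, then measure zinc by ICP-OES or ICP-MS alongside blanks and a certified flour reference.
8. Compare each zinc rate with the control, treating the pot as the replicate and including block in the model. Report both concentration and total grain zinc per pot, since a change in yield can shift concentration.

Set up the three treatments as you proposed, with the compost as supplied serving as your baseline.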